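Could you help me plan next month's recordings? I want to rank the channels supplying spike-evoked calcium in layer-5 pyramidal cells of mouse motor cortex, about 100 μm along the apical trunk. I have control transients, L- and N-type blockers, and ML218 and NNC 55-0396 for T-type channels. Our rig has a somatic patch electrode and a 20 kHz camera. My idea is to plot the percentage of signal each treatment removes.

Give much of that month to measuring the dendritic spike under each treatment. Your percentages represent channel shares only if the drugs are selective and that spike stays the same.

In these dendrites, your T-type pair can remove about a third of the calcium while lowering the spike, which should also recruit fewer channels of other types. N-type block can raise calcium by about a quarter, because BK potassium channels lose their trigger and the spike widens. Reports from different labs are mixed, so establish what happens in your cells.

1. Record calcium with 2 mM Cal-520FF at 20 kHz. Fit ΔF/F with a product of sigmoids, then differentiate to estimate the current's time course.

2. Image voltage at the same 100 μm position with identical drug delivery, in separate cells if needed. This matters most, since a steady somatic spike can hide dendritic changes. Load JPW1114 for 30 minutes, repatch dye-free, acquire at 20 kHz, correct bleaching and average about four trials. You need no millivolt calibration.

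3. Compare spike heights in 8–10 cells. Align the peaks, subtract control from drug, and compare differences with prestimulus noise at 0–0.5, 0.5–1 and 1–2.5 ms after the peak. Widening in the first window, before the calcium current peaks, suggests tight BK coupling. Expect any L-type effect later.

4. If calcium rises or widening comes early, block BK with 1 μM iberiotoxin, then add the calcium blocker. Compare 1 − (signal with both)/(signal with iberiotoxin) with the blocker's effect alone. A sign reversal supports coupling, while similar reductions suggest little BK distortion. This estimate applies to the broadened spike.

5. If the spike gets smaller, report both decreases, leave that channel's share open and try a chemically unrelated blocker.

Wherever voltage data are missing, skip the ranking and report drug-sensitive fractions, noting that spike changes may contribute. Repeat both measurements if you change dendritic location, cell type or species.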